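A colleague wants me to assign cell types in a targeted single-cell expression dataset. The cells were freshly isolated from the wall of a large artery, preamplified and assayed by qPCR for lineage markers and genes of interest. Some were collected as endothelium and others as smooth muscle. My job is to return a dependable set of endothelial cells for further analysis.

The tissue is mostly muscle, so I do need to screen for it. But what would a positive Myh11 reaction mean? After preamplification, it might be a whole muscle cell or a mere trace. In aorta, every endothelial cell can have that trace, and insisting on zero would leave me nothing to return. The evidence is narrow, and nobody has settled whether the RNA is made or carried over, so my own plot must justify any relaxation.

I will put candidate and muscle Myh11 Ct values on one axis. If the candidates are broadly positive but much weaker, I will draw a line midway between the medians, as long as it crosses a clear gap. Cdh5-positive cells that amplify later, or not at all, stay. Overlapping cells get flagged, and Ptprc-positive cells go.

Next I want evidence independent of that line: Gpr116 and Eltd1 generally on, Lgr6 and Mrgprf low or off. A cell strong for all four is probably a doublet.

Before handing anything back, I will count each rule's removals and see whether nudging the line by one or two cycles changes the answer.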